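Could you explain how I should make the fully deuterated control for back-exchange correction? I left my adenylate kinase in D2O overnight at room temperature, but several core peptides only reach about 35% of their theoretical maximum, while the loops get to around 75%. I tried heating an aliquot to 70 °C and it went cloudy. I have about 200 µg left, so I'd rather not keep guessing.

Unfold the protein chemically in D2O. Your loops at 75% are consistent with normal back-exchange, while the core at 35% almost certainly stayed folded and never finished exchanging. Guanidine will open it up while preventing the aggregation you got with heat.

Dry about 20 µg in a vacuum concentrator and redissolve it at your usual labeling concentration in buffered D2O containing 6 M deuterated guanidine hydrochloride, near pD 7.5. Add 2 mM TCEP if it has cysteines. You can deuterate ordinary guanidine by dissolving it in D2O and drying it three times. Match the final deuterium fraction to your experiment, typically 90%.

Leave it at room temperature, taking half at 2 hours and half the next morning. Quench ice-cold to pH 2.5, diluting the guanidine to 2 M or less for pepsin. Keep the final composition, freezing and chromatography the same as for your samples, and check the quench pH on a protein-free mixture first.

If both times agree and core peptides reach roughly 65 to 85%, you have your control. Some variation is expected because back-exchange depends on sequence. If uptake is still rising, incubate at 37 °C.

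Should recovery be poor, digest another 20 µg first, then dry the pepsin-free peptides and deuterate those. This is slightly less accurate because losses during digestion differ, but it avoids folding altogether.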